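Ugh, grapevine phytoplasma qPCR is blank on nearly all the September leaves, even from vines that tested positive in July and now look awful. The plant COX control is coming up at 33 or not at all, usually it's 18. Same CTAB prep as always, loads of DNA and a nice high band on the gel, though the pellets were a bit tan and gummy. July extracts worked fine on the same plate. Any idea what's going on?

This is almost certainly PCR inhibition from polyphenols and polysaccharides, which build up in old, symptomatic grapevine leaves. Tan means oxidised phenolics, and gummy means polysaccharide. With intact DNA on the gel and the July extracts working, a 15-cycle COX delay points squarely at the extracts, so treat those blanks as invalid rather than negative.

Run a few September samples neat and at 1:10, 1:50 and 1:100. Clean DNA comes up about 3.3 cycles later per tenfold dilution, so if COX comes up earlier, you have your answer. On the same plate, spike a July positive with some September extract and compare it with a water spike. A delay confirms inhibition. Too much DNA can add to the problem, so aim for 20 to 50 ng per reaction, bearing in mind that absorbance overreads in brown extracts.

If dilution works, use the smallest one that restores normal COX behaviour, with BSA at about 0.4 µg/µL in the reaction. Phytoplasma titre is usually good in September, so you probably have signal to spare. For stubborn samples or weak positives, use an inhibitor removal column, or repeat the chloroform extraction and precipitate with NaCl at about 2 M and two volumes of ethanol, which leaves much of the polysaccharide in solution. Just reprecipitating the usual way tends to bring the gum down again.

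If they stay brown, re-extract, since oxidised phenolics bind DNA and are hard to remove. Use midribs and petioles from symptomatic but not necrotic leaves, with half your usual tissue per volume of buffer. Add 2% PVP-40 and fresh 1 to 2% mercaptoethanol to the CTAB, keep the tissue frozen until it meets the buffer, and do two chloroform extractions. A plant column kit is a good fallback.

Only call a vine negative once COX is near 18, allowing for dilution. If a July positive is still blank then, sample several more shoots, because phytoplasma is patchy within a vine.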